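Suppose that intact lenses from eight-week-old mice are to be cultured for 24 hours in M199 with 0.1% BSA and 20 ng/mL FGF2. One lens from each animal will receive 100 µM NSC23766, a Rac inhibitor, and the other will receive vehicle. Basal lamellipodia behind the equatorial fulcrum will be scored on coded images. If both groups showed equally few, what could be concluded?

Variation between animals is unlikely to be hiding an effect, because each mouse supplies its own control.

Consider instead what the groups have in common. Both receive a supplement that is there to keep the tissue healthy, but which also acts on the structure being counted. When a background ingredient has already driven a response close to its limit, a second agent working in that direction appears inactive. Matching the groups does nothing to restore the missing range.

Here the supplement is FGF2, which itself suppresses Rac-dependent protrusions. Although 20 ng/mL looks modest beside the 100 ng/mL used to differentiate explants, it is enough to reduce lamellipodia and pack the tips more tightly. The comparison is therefore biased towards no difference. Equal scores would not show that the lamellipodia are independent of Rac, or that the drug had failed to enter.

Maintaining an intact mouse lens for a day takes only about 1 ng/mL FGF2, and the experiment should be run at that dose. Add 10 µL of a 1 µg/mL stock to each 10 mL of medium, for both groups. Keep NSC23766 at 100 µM, since doubling it makes fibers look abnormal. Include freshly fixed lenses, and confirm that the vehicle group retains smooth hexagons at the fulcrum and lamellipodia behind them. Even 1 ng/mL may reduce the latter, so if they are scarce, compare 0, 0.5, 1 and 5 ng/mL and adopt the closest match to fresh tissue.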